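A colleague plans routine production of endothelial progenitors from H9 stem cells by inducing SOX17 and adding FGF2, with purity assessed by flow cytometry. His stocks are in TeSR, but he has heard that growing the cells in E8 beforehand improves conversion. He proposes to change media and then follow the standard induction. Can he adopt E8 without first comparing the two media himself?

Yes. With this line and this programming method, E8 maintenance yields about nine CD31+CD34+ cells in every ten, and TeSR maintenance yields fewer. Staying in TeSR and refining only the induction would sacrifice purity. The responsible difference could be the missing albumin, or something else that affects the cells' starting condition or SOX17 activation, but using E8 itself captures the benefit in each case.

He should first carry the cells through several passages in E8. Three is a practical opening choice, with no special status as a threshold.

When the culture is 10% confluent, he should begin day 0 in Advanced DMEM/F12 containing 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Doxycycline goes in at 1 μg/mL for days 0–3 and rises to 5 μg/mL for days 3–5, with fresh medium daily. Any altered schedule should maintain at least 500 ng/mL for four to five days.

On day 2, he should detach the cells with Accutase for 5 minutes at 37°C and seed 18,000 cells/cm² on iMatrix-511 with 5 μM Y-27632. FGF2 at 25 ng/mL starts then and continues to harvest. Changing to E8 does not make it optional, and a larger dose brings no gain.

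He should choose his harvest day by measuring CD31 and CD34 jointly on days 5 and 8. Poor purity at that point calls for checking SOX17 induction, replating and FGF2.

A preliminary comparison would be worthwhile for a different line, where the benefit is less assured, if switching also meant rebuilding a bank or revalidating a process. He is using H9, so he should go ahead and switch.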